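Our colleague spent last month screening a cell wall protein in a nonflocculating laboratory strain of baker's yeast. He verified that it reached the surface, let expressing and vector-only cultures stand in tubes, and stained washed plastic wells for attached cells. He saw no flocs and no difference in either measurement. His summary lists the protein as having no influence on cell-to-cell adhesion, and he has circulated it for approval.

Pellet both strains and compare how quickly the pellets wear away under gentle rolling before approving this summary. The present tests require spontaneous flocculation or attachment to plastic, and could overlook a protein that holds only tightly packed neighbors.

He should start with late exponential cells at OD600 0.5 in medium, using 5 mL per identical 15 mL tube. After five minutes at 3,200 × g and 4 °C, the tubes go directly onto a roller at 33 rpm and room temperature, supernatant included. Any vortexing would throw away the signal. He should track OD600 near the liquid surface at 0, 30, 45, 60, 90 and 120 minutes, and only then mix thoroughly to confirm similar total densities.

These conditions come from limited bacterial work, so he must adapt the spin and intervals until control yeast disperse progressively. Trapezoidal curve areas from at least three independent repeats can then be compared by ANOVA and Tukey's test. A reduced area would show resistance to dispersal, without proving direct binding. Meanwhile, his adhesion claim should cover only suspended cells.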